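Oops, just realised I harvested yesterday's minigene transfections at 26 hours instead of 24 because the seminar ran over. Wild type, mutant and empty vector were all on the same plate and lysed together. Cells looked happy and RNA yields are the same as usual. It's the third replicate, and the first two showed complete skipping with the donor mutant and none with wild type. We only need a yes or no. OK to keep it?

Yes, keep it. Minigenes are routinely harvested anywhere from 24 to 48 hours after transfection, and two extra hours won't change a result as clear as complete skipping versus none. Wild type, mutant and empty vector were lysed together, so the comparison is still properly controlled.

Write 26 hours in your notebook, run the RT-PCR as usual and count it as your third replicate. In the methods, "harvested 24 to 26 hours after transfection" covers all three.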